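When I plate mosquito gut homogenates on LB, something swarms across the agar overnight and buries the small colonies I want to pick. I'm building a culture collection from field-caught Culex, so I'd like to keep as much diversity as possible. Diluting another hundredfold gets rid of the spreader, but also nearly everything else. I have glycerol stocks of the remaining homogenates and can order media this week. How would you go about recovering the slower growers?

I would replate at the original dilutions on salt-free LB with 2% agar and on R2A. The spreader is probably Proteus, which swarms poorly without salt, and R2A favours slow growers. Order CLED agar too, as it suppresses Proteus swarming while supporting a broad range of bacteria.

Dry the plates well, scrape the stocks without thawing, and try one homogenate first. Incubate at 25 to 28°C for up to two weeks, picking new colonies daily and restreaking until pure.

If spreading persists, raise the agar to 3 or 4%, or dilute into R2A broth in 96-well plates until most wells stay clear. Columbia CNA will recover Gram-positives, provided the spreader is not a Bacillus, which a Gram stain will reveal. Keep one isolate of the spreader for the collection.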